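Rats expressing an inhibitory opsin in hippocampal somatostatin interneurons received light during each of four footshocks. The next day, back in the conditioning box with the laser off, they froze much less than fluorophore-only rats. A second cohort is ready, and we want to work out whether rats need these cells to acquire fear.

The cells were silenced during learning but active during testing. Silencing disinhibits principal cells, probably recruiting them into a memory that natural cues reach poorly. Because freezing requires both storage and retrieval, low freezing cannot establish failed storage.

It follows that you should also restore the silencing. Run shock-free OFF-ON-OFF tests (2, 3 and 2 minutes) in novel and training contexts, counterbalanced, since some manipulations restore freezing only where training occurred. A reversible rise, absent in fluorophore controls and opsin rats shocked without light, reveals memory. Mouse results vary between labs, so check this in your rats.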